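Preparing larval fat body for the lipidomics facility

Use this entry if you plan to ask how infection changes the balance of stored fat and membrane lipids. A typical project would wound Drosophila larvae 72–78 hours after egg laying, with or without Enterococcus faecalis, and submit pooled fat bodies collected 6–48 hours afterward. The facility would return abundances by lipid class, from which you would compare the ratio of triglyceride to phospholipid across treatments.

The lipid comparison depends on larvae that keep their fat body. A puncture made in PBS can let that organ and the gut spill out, so try mineral oil first. It may prevent the loss, for reasons that are unknown.

1. Wash and sort larvae in PBS. Aqueous buffer is appropriate while the body wall is unbroken.
2. Lay 50 µL of mineral oil on a pad of eight parafilm sheets. Prepare separate drops so that uninfected groups stay clean.
3. Give septic injury larvae a short dip in E. faecalis at OD600 10 in PBS before they enter the oil, so the bacteria are already on the cuticle. Place sterile injury and unwounded larvae directly in their own drops.
4. Pierce abdominal segment 7 or 8 from the side with a 1 µm tip tungsten carbide needle. A fixed site keeps wounds comparable.
5. Leave all groups in oil on ice for ten minutes, then move them to new food. Including unwounded animals keeps cold and oil exposure from being mistaken for an injury response.
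6. Reject larvae with tissue outside the body, and require a melanized clot on each wounded animal. These rules remove damaged specimens and missed punctures.
7. Dissect in buffer, taking unwounded and sterile injury samples at every harvest. Wounding alone lowers midway and raises Pcyt1, both lipid metabolism genes, for about a day, so infection must be judged against a sterile wound.
8. Before booking the facility, rehearse the wounding with about 30 larvae in oil and 30 in PBS. Alternate them with one operator, needle, site and ice hold, so that only the medium differs. Note extrusions and next-day survivors with clots.
9. If both yields are poor, adjust needle depth and handling. If both are good, keep your customary medium. If oil gives clearly more intact survivors, prepare the entire submission with oil.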